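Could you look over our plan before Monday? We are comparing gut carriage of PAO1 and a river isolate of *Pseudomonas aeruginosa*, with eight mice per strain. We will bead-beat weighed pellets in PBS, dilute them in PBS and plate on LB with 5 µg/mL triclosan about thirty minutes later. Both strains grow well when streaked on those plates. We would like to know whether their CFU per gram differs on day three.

Plate on Vogel–Bonner minimal agar without triclosan, and keep your PBS. Half an hour in that buffer can make viable *P. aeruginosa* yield far fewer colonies on LB-triclosan, which your streak test would miss. The effect depends on strain and apparently on plating density, so it could create a false carriage difference that no fixed adjustment removes.

If you need triclosan, use cool LB throughout and work promptly, validating this with spiked feces first. Evidence is still thin, so confirm that each strain, after your handling, counts equally on selective agar and plain LB.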